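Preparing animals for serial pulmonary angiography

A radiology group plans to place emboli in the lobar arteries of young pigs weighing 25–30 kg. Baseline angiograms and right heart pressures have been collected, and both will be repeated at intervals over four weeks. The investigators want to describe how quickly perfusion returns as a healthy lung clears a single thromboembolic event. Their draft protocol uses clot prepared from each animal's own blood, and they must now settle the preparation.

Clearance of the embolus is itself the outcome here, so autologous clot is the correct material. Its tendency to dissolve is a defect only when investigators need persistent proximal obstruction and severe hypertension, for which long silk strands are used. Silk would prevent the very recovery this group wants to observe. The team should prepare clot of standard age and volume, inject it gradually under anesthesia with hemodynamic monitoring, and document the initial obstruction. Scans should be closest together in the first days, when change is fastest. A return to baseline pressure is expected.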